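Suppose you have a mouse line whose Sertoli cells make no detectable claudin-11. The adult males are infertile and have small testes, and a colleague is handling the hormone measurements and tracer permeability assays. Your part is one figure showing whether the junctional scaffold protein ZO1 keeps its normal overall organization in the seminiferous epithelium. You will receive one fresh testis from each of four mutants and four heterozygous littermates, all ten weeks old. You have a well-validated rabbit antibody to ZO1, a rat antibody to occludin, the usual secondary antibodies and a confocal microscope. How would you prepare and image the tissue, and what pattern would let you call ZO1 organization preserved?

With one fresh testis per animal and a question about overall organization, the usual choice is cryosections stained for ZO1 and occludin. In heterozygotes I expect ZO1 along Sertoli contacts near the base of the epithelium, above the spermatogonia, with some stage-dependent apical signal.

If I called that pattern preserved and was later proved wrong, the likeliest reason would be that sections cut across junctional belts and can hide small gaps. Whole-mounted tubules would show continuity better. Would only small gaps be hidden, though? The belts form a network lying along the tubule wall, and a thin transverse slice samples just a narrow strip of it. Even a perfect network therefore looks interrupted in section. If ZO1 broke into scattered pieces that stayed near the base, I might see much the same dots and arcs, and occludin could sit in those same pieces. Sections can establish basal position, but they could miss a wholesale loss of the organization this figure is about.

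Whether that happens in these mice has to be observed. Since the tissue arrives fresh, I can separate the tubules and look straight at their walls.

I would prepare whole mounts of gently teased tubules, fixed in paraformaldehyde, permeabilized and stained for ZO1 and occludin, and take confocal stacks through the junctional layer of the near wall. Heterozygotes would be handled in parallel to show that the preparation leaves a normal network intact, and I would sample several regions per mouse because junctions vary with stage. Preserved would mean unbroken ZO1 lines joining into closed cell outlines in all four mutants, as in controls. I am confident this can distinguish a connected network from a badly broken one.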